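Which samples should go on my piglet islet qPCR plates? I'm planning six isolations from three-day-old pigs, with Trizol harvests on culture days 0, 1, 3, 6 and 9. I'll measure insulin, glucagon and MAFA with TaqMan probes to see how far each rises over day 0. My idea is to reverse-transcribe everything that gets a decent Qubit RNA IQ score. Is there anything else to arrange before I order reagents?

Arrange access to a Bioanalyzer. In this material, IQ can look decent while the RNA integrity number (RIN) shows severe degradation. Expect RIN near 2 to 3 on days 0 and 1, with day 1 varying a lot. Samples that pass IQ but have low RIN also amplify late or prove unquantifiable, though the evidence for that is limited. A damaged baseline could therefore distort every rise you calculate.

1. Assume your first two harvests are degraded until you have tested them.
2. Get a RIN for every extract before making cDNA. If no Bioanalyzer is available, try a TapeStation or look at the 28S and 18S bands on a denaturing gel.
3. Run a reference gene at equal RNA input on extracts ranging from your best to your worst, including degraded ones.
4. Graph raw Ct against RIN, and draw your cut-off where Ct starts getting later.
5. Add the IQ scores to that graph. An acceptable score beside low RIN and late Ct means you must keep using electrophoresis. IQ may suffice only if it catches every bad extract.
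6. Drop the failures and check that the remaining days have similar integrity.

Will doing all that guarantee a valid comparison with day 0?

No. Screening identifies damaged RNA but cannot repair it, and you may lose day 0 entirely. Even a good early extract includes acinar RNA, so it is not a pure islet baseline. If those days are indispensable, short amplicons are worth trying, but treat the results as exploratory. The problem occurs even with TaqMan assays, which usually have short amplicons already.

Excluding failures and starting later are both workable. If your early harvests fail, use day 3, when acinar cells are barely visible, as the baseline for days 6 and 9.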